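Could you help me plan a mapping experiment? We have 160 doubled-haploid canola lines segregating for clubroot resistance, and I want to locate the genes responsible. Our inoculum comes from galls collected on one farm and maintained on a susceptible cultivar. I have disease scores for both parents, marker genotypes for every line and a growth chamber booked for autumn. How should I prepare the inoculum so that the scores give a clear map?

Field galls often contain several races, which can blur segregation, so purify first. Single spores usually fail to infect. Instead, use all the spores in one intact host cell. These thousands of spores infect most pots and usually yield a nearly pure isolate, probably because one genotype dominates each cell.

Harvest fresh, mature galls from susceptible canola after about five weeks at 20°C, saving tissue for DNA. Digest chopped tissue for 90 minutes in protoplast buffer with 1% cellulase and 0.5% pectolyase. Pick spore-filled cells without leaks or internal boundaries, and wash away every free spore. Gently vortex each with beads in 100 µL of water for about 12 minutes, then inoculate its own pot of three six-day-old susceptible seedlings.

Five weeks later, sequence spores from the source and isolates to at least 40×, using identical filters that retain mixed calls. Accept isolates with about 1% mixed SNPs or less. Test several on your canola parents, and map with one that separates them clearly. That map will describe resistance to that isolate, so check others before generalizing to the farm.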